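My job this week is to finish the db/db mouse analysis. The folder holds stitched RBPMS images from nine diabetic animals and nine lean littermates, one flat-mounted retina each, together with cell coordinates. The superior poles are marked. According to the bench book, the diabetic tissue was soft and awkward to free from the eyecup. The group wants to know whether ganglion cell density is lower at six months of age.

Ordinarily I would use cells over mount area, but that compares different parts of the retina if the soft samples left their sparse outer rims in the eyecup. If true mean density is D, and an area fraction f with density d is lost, I will observe (D − f × d) / (1 − f). Supposing a fifth were lost at half the mean density, density would rise by an eighth and the total would fall by a tenth. Neither number is safe.

What I need most is a single region that all eighteen retinas still contain.

I will start by setting a common scale, locating the discs, and tracing the tissue without the relief cuts. Each tissue pixel then gets a radius from the disc and an angle from superior.

Because the cuts fall in different places, overlaying the raw outlines would waste tissue. I will bin pixels into narrow rings, order them by angle, delete the blanks within cuts, and write each ring as a centered row. Counts travel with their pixels, while folds and holes keep their places as missing values.

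Then I will stack both genotypes' masks at the disc and take the intersection. Each mouse contributes one number, its cells in that intersection divided by the intersection's area.

To check coverage, I will subtract each mount's area from the area of the masks' union and compare the shortfall between genotypes. I must look at the margins before blaming dissection, since small eyes or shrinkage could also explain it. Subtracting the average lean map from each retina's map should expose any consistent local deficits.

I cannot predict how large the bias is here, so I will present whole-mount and restricted densities side by side, stating that the restricted result cannot speak for the outer retina I excluded.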